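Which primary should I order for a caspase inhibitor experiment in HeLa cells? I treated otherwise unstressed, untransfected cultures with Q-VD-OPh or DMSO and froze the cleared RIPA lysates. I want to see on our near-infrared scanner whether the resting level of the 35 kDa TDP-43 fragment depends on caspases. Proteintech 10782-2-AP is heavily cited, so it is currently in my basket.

I would order Abcam ab57105 first. You are asking whether an already faint band gets fainter, so everything depends on seeing it in DMSO lanes. The Proteintech polyclonal may give you a handsome full-length band and no dependable fragment. Its immunogen does overlap the fragment, but neither that nor success in apoptotic cells guarantees sensitivity at rest. You could wrongly decide that caspases play no part.

Probe PVDF with the monoclonal at 1:1,000 overnight at 4°C, then use an anti-mouse secondary. You will probably need an overexposed view to locate the fragment. Take its intensity from raw data where it is unsaturated and clear of glow from 43 kDa, and measure full-length protein on its own unsaturated scan. After background subtraction, normalise the fragment both to your loading control and to full-length protein, then to DMSO.

Labs disagree about this antibody preference, and it may not carry over to HeLa. Borrow some polyclonal and compare the two on untreated lysate. Include a TDP-43 knockdown lane if possible, since the genuine band should fade there.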